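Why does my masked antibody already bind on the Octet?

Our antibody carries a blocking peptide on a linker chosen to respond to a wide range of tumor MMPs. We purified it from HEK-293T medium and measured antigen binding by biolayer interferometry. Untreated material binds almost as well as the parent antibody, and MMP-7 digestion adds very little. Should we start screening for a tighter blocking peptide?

First suspect your producer cells. They make MMP-2, -11, -15, -16 and -17, so the antibody may reach your sensor already unmasked. Swap in a 3C-cleavable linker of identical length. If binding disappears, keep your peptide and produce the original antibody in cells with all five MMP genes knocked out. If binding persists, improve the peptide. Simply adding marimastat to the culture is likely to leave some active material.

The knockout evidence is slim, and experience elsewhere is inconsistent, so confirm by western blot that the new preparation retains its mask.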